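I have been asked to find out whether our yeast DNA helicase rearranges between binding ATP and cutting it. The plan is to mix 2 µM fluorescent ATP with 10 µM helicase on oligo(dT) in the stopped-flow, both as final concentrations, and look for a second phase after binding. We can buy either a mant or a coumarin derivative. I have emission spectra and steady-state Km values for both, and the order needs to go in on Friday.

I should pick the label whose diphosphate has a Kd well below 10 µM, so both diphosphates go on the order.

My spectra and Km values cannot tell me whether the product stays bound. If it leaves, it loses its fluorescence enhancement. When a rearrangement limits cleavage and release is quick, that loss runs at the rate of the rearrangement and can erase the small rise I am looking for.

I will titrate each diphosphate against helicase-DNA, fit kobs = kon[diphosphate] + koff, confirm koff with an unlabeled ADP chase, and take Kd = koff/kon. The fraction retained is about [E]/([E] + Kd). A Kd of 1 µM would keep roughly nine-tenths bound, whereas 50 µM would keep only a sixth. The winner's triphosphate must also be hydrolyzed and bind several times faster than the next step.

Should a slow rise appear, a matching quench-flow rate will not tell me which event comes first. For that I need ATPγS with the same label, checked for negligible cleavage during the trace. A rise that persists would support a rearrangement before cleavage.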